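A marker is known to be specific only among the alternatives against which it was tested. O4 identifies the myelin-forming lineage in nervous tissue, yet rat fat stromal cells given the factor Sox10 display it without fully converting. Counting them overstates the success of reprogramming.

Changing species can be equally treacherous. QUMA-1 stains four-stranded RNA selectively in human cells, whereas in malaria parasites much of its fluorescence comes from DNA. It takes an independent test, enzyme digestion, to tell the sources apart.

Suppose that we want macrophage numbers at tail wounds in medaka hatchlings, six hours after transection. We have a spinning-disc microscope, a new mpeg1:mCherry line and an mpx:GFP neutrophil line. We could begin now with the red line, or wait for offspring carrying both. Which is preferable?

Beginning now would trust a solitary marker in a new species, where any additional bearers would swell the count. For mpeg1, the likely counterparts of the unconverted cells and the DNA are neutrophils. In larval zebrafish, mpeg1:mCherry (gl23) labels some, and so overestimates macrophages. With mpx:GFP (i114), they form about 14% of labelled cells at six-hour tail wounds, compared with about 2% for colour-swapped reporters.

For medaka this is only a suspicion, which the cross can test. Wait for it, set thresholds on single-transgenic siblings, and look for cells filled evenly with both colours. If a short timelapse shows them to be fast and round like green-only cells, score them as neutrophils and leave them out of the macrophage total.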